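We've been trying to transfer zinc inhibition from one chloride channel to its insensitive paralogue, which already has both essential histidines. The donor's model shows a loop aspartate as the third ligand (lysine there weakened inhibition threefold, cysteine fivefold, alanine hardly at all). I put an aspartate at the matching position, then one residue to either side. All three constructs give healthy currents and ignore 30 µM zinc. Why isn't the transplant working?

The aspartate probably isn't the third ligand. Alanine removes the carboxylate entirely, so it should weaken inhibition if that group coordinates zinc, yet it did almost nothing. The lysine and cysteine effects more likely reflect what you introduced: lysine could repel zinc from a distance or distort the loop, and cysteine could alter packing, form a disulfide or make a new zinc contact. The model may have put the wrong part of the loop beside the histidines, and you have probably transplanted a residue the donor doesn't need.

My best bet is that the paralogue lacks the real remaining ligand, or holds its histidines in the wrong geometry. The other good possibility is that it already binds zinc, but binding isn't coupled to channel closure.

First, test the paralogue and your three constructs up to about 1 mM zinc, alongside the donor, since 30 µM could miss a weak site. Keep pH and voltage constant, use comparable submaximal activation, and avoid phosphate, bicarbonate and chelators in the zinc solutions. Include a full curve for the donor alanine mutant to confirm that it really matches wild type in both potency and maximal inhibition. Even that isn't decisive, because some sites tolerate losing a ligand, so check where the aspartate sits in any experimental structure of the donor or a close relative, ideally with zinc bound.

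Next, I'd swap the whole loop in both directions, and separately swap the segments carrying the histidines. Gain of inhibition in the paralogue is the result to trust, because loss in the donor can be nonspecific. If a swap works, halve it until you have the minimal set of residues. In parallel, make alanine substitutions at donor His, Glu, Asp and free Cys residues within about 10 Å of the histidine pair, starting with those that differ in the paralogue. Inspect the assembled channel, since zinc sites often span subunits, and treat modelled loop positions loosely, including candidates in that loop even if they appear further away. If another acidic residue sits beside your aspartate, remove both together, as one could be covering for the other.

If no local swap transfers inhibition, move to larger domain chimeras that include the regions linking the site to the gate. I wouldn't make any more single aspartate placements.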